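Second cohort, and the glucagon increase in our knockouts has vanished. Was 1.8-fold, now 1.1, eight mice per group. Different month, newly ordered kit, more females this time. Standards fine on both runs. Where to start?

Start by plotting individual concentrations from both cohorts, split by sex and genotype. My best bet is that the first cohort overestimated a smaller effect, possibly compounded by the changed sex ratio. Glucagon is noisy, and with eight per group, 1.8 and 1.1 can be compatible with the same true difference. Analyse log values with genotype, sex and cohort in the model, and check the genotype by cohort interaction and its confidence interval before concluding that the cohorts disagree. If males show the increase both times, sex is a good lead, though the subgroups will be too small to settle it.

Next, compare collection records. Fasting length, time of day, anaesthesia and handling stress all shift glucagon, while slow processing and repeated thawing degrade it. Higher controls in cohort two would suggest longer fasting or stress, and any glucose readings will help you judge that. Lower values throughout would point towards degradation or the assay, especially if they sit near the bottom standard, where differences get compressed.

Then check whether the new kit is the same product and lot. Good standards do not exclude a change in plasma performance or cross-reactivity with related peptides such as glicentin and oxyntomodulin. The most useful bench test is to run spare aliquots from both cohorts together, and all 32 will fit on one plate in duplicate. If cohort one keeps its increase, the difference lies in the animals or their collection. If it loses it, suspect the kit or storage, and try the original lot or a well-validated sandwich assay.

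If it remains unresolved, run a third cohort of littermates balanced by sex, sized from your observed variance for about a 1.4-fold effect. Fix the fast and sampling time, alternate genotypes, collect into chilled EDTA tubes with aprotinin, spin promptly and freeze single-use aliquots at minus 80 °C. Report all the cohorts together, as that gives your best estimate of the effect.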